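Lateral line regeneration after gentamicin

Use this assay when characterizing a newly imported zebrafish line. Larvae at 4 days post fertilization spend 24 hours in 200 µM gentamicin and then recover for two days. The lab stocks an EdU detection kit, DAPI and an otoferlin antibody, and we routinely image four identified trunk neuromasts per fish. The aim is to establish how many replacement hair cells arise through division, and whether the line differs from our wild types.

1. Add 500 µM EdU at the same moment as the gentamicin, and leave both for 24 hours. This timing matters most. Precursors probably replicate their DNA while the drug is still present, so EdU begun at washout can miss the entire increase in labeling.
2. Give siblings EdU alone, because ordinary growth can label around four hair cells per neuromast.
3. Fix part of each group at washout to establish how many hair cells remain.
4. Keep the remainder in plain medium for 48 hours so that labeled precursors can differentiate.
5. Fix, stain, and count cells positive for both EdU and otoferlin through each stack. Average per fish, since its neuromasts are not independent.
6. Subtract the group's washout mean from final hair cell totals. Regrowth without extra labeling should first raise doubts about EdU timing.
7. Compare lines only once treated wild types show more labeling than untreated ones. Report starting sizes, which neuromasts tend to regain.

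The support for step 1 is qualitative, and division may continue after washout. Check by piloting pulses during exposure, afterward and across both.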